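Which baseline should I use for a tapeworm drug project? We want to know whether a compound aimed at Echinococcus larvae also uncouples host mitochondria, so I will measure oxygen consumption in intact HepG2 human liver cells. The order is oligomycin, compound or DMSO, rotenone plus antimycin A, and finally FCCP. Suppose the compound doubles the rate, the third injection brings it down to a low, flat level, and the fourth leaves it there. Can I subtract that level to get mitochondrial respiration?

Yes. Subtraction misleads when rotenone and antimycin A fail to block respiration, because real mitochondrial activity is then removed as background. That can happen in intact cells from tapeworm larvae, although it is thinly documented, in just one Echinococcus multilocularis strain.

Your wells contain human cells, and the trace you describe supplies the evidence you need. The inhibitors lower oxygen consumption to a clear plateau, and the uncoupler FCCP cannot raise it again. That is a working block, as in most mammalian lines. The compound's intended target has no bearing on it.

For each well, average the plateau readings and calculate mitochondrial rate = measured rate − plateau rate. Apply this to the basal, post-oligomycin and post-compound readings, then compare the compound with DMSO. To confirm that the rise is uncoupling, look for lower fluorescence of the membrane potential dye TMRE at the same compound concentration.

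Keep the inhibitor dose and timing that gave you the plateau, and go ahead with the standard subtraction.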